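Immunogold labeling is meant to show where a protein lies, using antibodies carrying gold particles. In dense kidney matrix it can find very little of a protein that fluorescence readily detects, probably because the gold penetrates poorly.

DNA-removal columns can similarly miss bacterial DNA in sputum, probably because it stays inside unbroken cells. Breaking the cells with beads first lets the column work. Both methods appear to act only on what is exposed.

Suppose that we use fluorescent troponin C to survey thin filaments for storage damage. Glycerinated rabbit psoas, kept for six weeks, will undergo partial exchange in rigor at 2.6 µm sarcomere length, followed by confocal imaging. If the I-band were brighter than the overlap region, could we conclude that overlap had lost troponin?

This survey counts sites by delivering something to them, so obstructed sites will be undercounted. Troponin C corresponds to the gold, and interlocked filaments to the matrix or bacterial wall. Healthy fibers could be discarded as damaged.

Rigor exchange alone can brighten the I-band, probably because it is less crowded. Experience elsewhere is mixed, so verify this locally. Breaking the obstacle would destroy our specimen, so proceed as follows.

1. Exchange fresh fibers at the same recorded length.
2. Fit both groups with uniform and regional densities, including measured blur and initially 10% nonspecific binding.
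3. Compare structure by polarization normalized to intensity, checking that relaxed controls give flat orientation profiles.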